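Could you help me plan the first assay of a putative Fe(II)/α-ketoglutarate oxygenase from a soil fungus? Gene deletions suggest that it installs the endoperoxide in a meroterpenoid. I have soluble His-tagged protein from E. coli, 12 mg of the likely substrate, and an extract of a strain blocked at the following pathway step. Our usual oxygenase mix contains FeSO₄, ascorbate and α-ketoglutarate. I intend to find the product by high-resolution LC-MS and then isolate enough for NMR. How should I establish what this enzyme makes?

Leave the FeSO₄ out of your main reaction and rely on the iron that copurifies with the protein. The usual supplement far exceeds what the enzyme binds. Free Fe(II), kept reduced by ascorbate, can cleave an endoperoxide and rearrange it to an isomer of identical mass. You could get excellent NMR spectra of the wrong compound. This fits established peroxide chemistry, but direct evidence in enzyme assays is thin, so include the checks below.

1. Use protein purified without chelators.
2. Combine about 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Incubate at 30 °C for 2.5 hours, taking earlier samples too.
3. Run a parallel reaction with 100 µM FeSO₄.
4. Include one control with 1 mM EDTA and another without α-ketoglutarate. Turnover without added iron does not show metal independence, and tightly bound iron may resist EDTA.
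5. Quench without acid, for example with cold methanol. Adding EDTA now cannot reverse earlier rearrangement.
6. Compare retention times at each candidate mass, including gains of 31.990 and 47.985 Da for two and three oxygens. Suspect any peak that replaces another of equal mass when iron is added. Check which one matches the metabolite in your blocked strain.
7. Scale up the condition that preserves that product. Treat a little with Fe(II) and ascorbate without enzyme, and look for the isomer.
8. Support the NMR assignment by hydrogenolysis over palladium on carbon, since NMR shows the peroxide bond only indirectly. Expect a gain of 2.016 Da, although the diol may rearrange and some peroxides give intractable mixtures.

If the unsupplemented enzyme is inactive, load it with iron and desalt it, or titrate iron up to about one equivalent. Choose the level by product identity rather than substrate consumption. If both conditions give the same products, your usual mix is fine.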